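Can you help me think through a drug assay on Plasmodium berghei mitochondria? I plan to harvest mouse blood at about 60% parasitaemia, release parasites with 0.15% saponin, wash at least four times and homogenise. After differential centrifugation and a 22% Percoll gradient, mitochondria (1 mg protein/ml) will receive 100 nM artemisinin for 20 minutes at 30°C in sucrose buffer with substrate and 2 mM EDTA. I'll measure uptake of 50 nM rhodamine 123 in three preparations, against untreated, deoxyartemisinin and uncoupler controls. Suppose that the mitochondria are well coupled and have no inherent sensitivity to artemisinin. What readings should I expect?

Well-coupled mitochondria supplied with substrate will build a membrane potential and concentrate rhodamine 123. At 50 nM, the dye itself should barely disturb them.

The thing to consider is whether haem or iron carried over from such heavily infected blood could activate artemisinin and damage otherwise insensitive mitochondria. Deoxyartemisinin would not expose that artefact, since it lacks the peroxide. However, saponin lysis and repeated washing remove most host haemoglobin, dense haemozoin largely separates during the spins and gradient, and EDTA binds loose iron, although it does not remove haem. The dose is also very small. At 1 mg protein/ml, 100 nM is only 0.1 nmol of drug per mg, against very roughly a few hundred nmol of membrane lipid. Each molecule is consumed when activated, so even complete activation by residual haem is unlikely to cause enough indiscriminate damage to depolarise the preparation in 20 minutes.

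You should therefore expect strong, similar uptake in the untreated, deoxyartemisinin and artemisinin samples, with artemisinin at about 100% of untreated, within the scatter of your three preparations. Only the uncoupler should reduce uptake to the background binding level. If you read washed pellets or individual particles, that means three bright samples and a dim uncoupler control. If you follow quenching in the whole suspension, the three will quench equally and the uncoupler sample will stay brighter.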